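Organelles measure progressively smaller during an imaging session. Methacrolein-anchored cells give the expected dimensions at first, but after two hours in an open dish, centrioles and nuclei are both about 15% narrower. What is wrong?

The gel is almost certainly shrinking as water evaporates from the open dish. Correct initial dimensions and equal shrinkage of two very different organelles point to the whole gel contracting, so your anchoring is fine.

Measure the gel or the distance between two nuclei you imaged earlier, which should also be down about 15%. Then soak it in fresh deionised water, with three changes of about 20 minutes or until its size is stable. It should recover. Salt also shrinks these gels, so if you added buffer or antifade at mounting, leave that out next time.

For imaging, blot the underside, settle the gel on polylysine-coated glass to prevent drift, and add a few drops of water. Close the dish with a lid and Parafilm, with damp tissue inside the rim, and turn off any stage heating. For longer sessions, use a sealed chamber, or image pieces in turn while the rest stay in water. Reimage one landmark field at the end to confirm that the scale held.

Your existing images may be usable if you can establish the expansion factor at each time from repeated fields. Otherwise, keep the early measurements and reacquire the rest, since drying is not necessarily steady or uniform.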